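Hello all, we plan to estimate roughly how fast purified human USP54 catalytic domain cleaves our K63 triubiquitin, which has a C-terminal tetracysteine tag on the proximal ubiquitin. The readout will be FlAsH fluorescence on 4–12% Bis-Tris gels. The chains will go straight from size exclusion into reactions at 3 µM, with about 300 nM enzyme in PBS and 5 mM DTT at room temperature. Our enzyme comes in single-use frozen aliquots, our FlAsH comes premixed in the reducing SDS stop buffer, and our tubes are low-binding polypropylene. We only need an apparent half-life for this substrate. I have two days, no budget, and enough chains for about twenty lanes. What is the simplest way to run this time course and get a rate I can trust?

The main question is whether loss of fluorescent triubiquitin will mean linkage cleavage. FlAsH cannot disturb the reaction because it arrives with the SDS, and each tagged species carries one site, so band fractions should approximate molar fractions. Single-use aliquots and low-binding tubes largely dispose of freeze-thaw damage and adsorption.

The unlabelled tag is present throughout, however. Its cysteines could oxidise after size exclusion, but 5 mM DTT and the reducing stop buffer should reverse that. They could also bind zinc, although micromolar tag is unlikely to strip folded structural sites during a short assay.

The tag could also be a substrate. If it follows an intact ubiquitin Gly-Gly end, USP54 might clip it off, making uncleaved triubiquitin invisible. The enzyme's K63 preference makes this less likely, but does not exclude it at one enzyme per ten chains. Normalising within lanes would not fix it, since the released peptide could be lost at the dye front. A protein stain would reveal it without using extra lanes.

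I would run one reaction as planned, stopping equal samples at 0.5, 1, 2, 5, 10, 20, 40 and 90 minutes, with a zero made by adding stop buffer before enzyme. Image below saturation, plot triubiquitin as a fraction of the fluorescent ubiquitin bands, and read off where it halves. Repeat on day two with a fresh aliquot and times centred on that estimate, and report both apparent half-lives with the concentrations.

As the one precaution, Coomassie-stain the same gels after imaging. If triubiquitin fluorescence falls faster than its stained band, take the half-life from the stain instead. I am fairly confident the two will agree, and more so if your construct lacks that Gly-Gly junction.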